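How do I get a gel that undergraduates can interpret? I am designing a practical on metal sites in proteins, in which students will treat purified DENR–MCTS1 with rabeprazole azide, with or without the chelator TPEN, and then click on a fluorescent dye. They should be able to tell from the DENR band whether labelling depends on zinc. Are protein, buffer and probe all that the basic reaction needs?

Cysteines bound to zinc largely resist the thiol blocker N-ethylmaleimide (NEM), yet they still capture rabeprazole azide. That lets you add something you would normally keep out as a competitor. With your basic mixture, students will see a weak, fuzzy DENR band and confusing label on MCTS1. With NEM, DENR is bolder and crisper and the partner fades. The gain is a visual judgement, so don't promise a fold change in the handout.

Have them add 2 µM probe together with at least 1 mM NEM for 10 minutes at room temperature. Keep the timing equal across tubes, since NEM itself frees zinc over time. They should then click with 1 µM DBCO–Cy5 for 2 hours and load without reducing agent, because the probe is held by a disulfide. TPEN will weaken the band. Tell them that in live cells the block still comes after labelling.

Quenching immediately after the probe may be just as good for this complex, so try both orders before term, each beside a dye-only lane. Teach simultaneous addition if it gives the stronger, cleaner band, and the immediate quench if it doesn't.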